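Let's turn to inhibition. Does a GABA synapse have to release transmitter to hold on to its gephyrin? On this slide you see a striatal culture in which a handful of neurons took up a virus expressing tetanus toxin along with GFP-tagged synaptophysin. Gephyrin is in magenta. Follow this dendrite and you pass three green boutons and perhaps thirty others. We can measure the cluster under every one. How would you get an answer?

The usual move is to compare the three with the thirty, and its flaw is assuming that the thirty still work. Remember, you need a lot of GFP to see a bouton, whereas a little protease can cut one VAMP2 after another. Plenty of those dark boutons could be silent. Could you keep only the very darkest? That won't help, because the ones fooling you already look like background. And if a third of your controls are silent, you lose about a third of your effect.

So plate sister cultures and infect them lightly on the same day. One set gets toxin plus reporter, and the other gets just the reporter. Now compare green with green, always on receiving cells that aren't green themselves. Your replicates are coverslips, grouped by preparation.

I have two cautions. The evidence for these hidden silent boutons is limited, so look for yourself: find terminals with bassoon, and only then reveal a stain for intact VAMP2. Also, separate dishes may fire differently. Measure that, and don't claim a synapse-specific effect from this comparison alone.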